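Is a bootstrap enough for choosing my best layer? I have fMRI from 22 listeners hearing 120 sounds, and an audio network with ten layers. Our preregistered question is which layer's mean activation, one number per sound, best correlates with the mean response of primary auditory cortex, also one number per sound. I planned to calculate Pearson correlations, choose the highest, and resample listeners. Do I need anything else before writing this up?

Your plan fits your question. The case where such a bootstrap misleads is when people match a layer's many units to a region's many voxels. They can reweight the units through regression or compare unweighted patterns through representational similarity analysis. Those approaches treat surplus features differently, so a highly repeatable winner under one may lose under the other, and both should be run.

You have specified a single number per sound on each side. There are no units left to reweight and no patterns from which to compute correlation distances. A linear regression on that one predictor would only supply a slope and intercept, and its in-sample R² would be your correlation squared.

Go ahead and correlate across sounds for each listener and layer, then average the Fisher-transformed values over listeners. Resample listeners, repeating the selection each time, and report how often each layer wins. To quote the winner's correlation without selection bias, choose it on some sounds and score it on the rest. Describe the result as you registered it: this layer's mean activation best tracks the region's mean response.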